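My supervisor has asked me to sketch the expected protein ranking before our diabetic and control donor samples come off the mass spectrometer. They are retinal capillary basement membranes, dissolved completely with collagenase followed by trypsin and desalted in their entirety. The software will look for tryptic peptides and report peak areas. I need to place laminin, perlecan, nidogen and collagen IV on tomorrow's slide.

I will draw collagen IV among the leaders in both groups, at around an eighth to a fifth of matrix area, well above nidogen though perhaps below laminin. Putting it last would assume that losing searchable helix peptides leaves little signal. Yet its remaining peptides can be intense, most likely those from the NC1 domains. This estimate is lightly supported, so when the files arrive I will calculate 100 × combined collagen IV area / all matrix area and see whether α1:α2 approaches 2:1. If collagen IV is scarce, I will recheck solubilization and NC1 peaks before blaming collagenase.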